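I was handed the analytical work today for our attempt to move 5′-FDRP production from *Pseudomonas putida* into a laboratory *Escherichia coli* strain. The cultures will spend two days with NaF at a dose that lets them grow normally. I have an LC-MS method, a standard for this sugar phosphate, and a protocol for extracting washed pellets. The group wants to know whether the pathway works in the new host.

I should measure the spent medium alongside the cells before judging this pathway. My instinct says a phosphate stays inside, but that requires intact membranes and no exporter. In fluoride-fed *P. putida*, 5′-FDRP lies mostly outside, and fluoride can damage membranes while growth looks fine. An empty pellet could therefore come from a working strain. The evidence is narrow, so I need to establish the split in *E. coli* myself.

I'll sample before fluoride and at 2, 24, and 48 hours, keeping medium, wash, and pellet. My standards in medium must reach submicromolar levels. I'll also spike pellets before extraction, since losses there would inflate the apparent share outside.

Each amount is concentration times volume divided by recovery, scaled to one culture volume. Their sum per dry weight answers the group's question, and medium divided by that sum gives the extracellular share.

At 24 hours I'll compare propidium iodide fluorescence per cell density with NaF, equimolar NaCl, and neither. Extra staining with NaF alone would implicate fluoride, though export would remain possible.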